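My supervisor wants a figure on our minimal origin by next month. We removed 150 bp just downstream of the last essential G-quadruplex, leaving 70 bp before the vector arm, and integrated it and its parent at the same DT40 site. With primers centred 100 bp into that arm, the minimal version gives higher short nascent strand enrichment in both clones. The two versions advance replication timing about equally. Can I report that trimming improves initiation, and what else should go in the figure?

Hold that claim until you have remeasured the minimal origin with primers centred 250 bp into the arm. Your parent was read at 220 + 100 = 320 bp from the motif's 3′ end, but the minimal version was read at 70 + 100 = 170 bp. Moving its amplicon onward by the deleted 150 bp restores the comparison. Aim to be within 20 bp.

An amplicon reports where it sits on the nascent strand peak as well as how high the peak is. Despite the length of the strands, an offset like yours may be worth up to about twofold, and it would recur in every clone. That estimate is thinly supported, so measure the effect directly.

Run both pairs on all clones, calibrating against genomic DNA from each line. Scale to a strong endogenous origin from the same preparation, with copy number accounted for, and include a background site roughly 5 kb away.

For the figure, plot enrichment against distance from the motif, adding another matched position if possible. Claim improvement only if the minimal origin is consistently higher at equal distances. Similar timing fits equal strength but cannot prove it, since timing and nascent strand signal can change separately.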